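Biological off switches often leave a trickle, and a sensitive readout can make that trickle look like full flow.

The bacterium E. coli needs so little of the vitamin biotin that a badly crippled biotin-making enzyme, if overproduced, can keep it growing. A researcher who mutates a crucial catalytic amino acid may see healthy colonies and decide that it never mattered.

Likewise, Pichia yeast engineered to secrete abundant protein when given methanol can stain just as darkly for that protein without any methanol. Probably the gene is slightly active, its product accumulates on the test membrane, and the stain saturates. In both cases, the supposed zero gives a convincing positive.

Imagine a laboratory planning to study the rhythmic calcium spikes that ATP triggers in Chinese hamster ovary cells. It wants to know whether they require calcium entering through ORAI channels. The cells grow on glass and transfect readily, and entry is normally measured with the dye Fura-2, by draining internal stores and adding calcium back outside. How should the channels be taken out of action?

The difficulty is that one measurement will vouch for the shutdown while another, possibly satisfied by much less, answers the question. The convenient tool is a subunit with a defective pore, which joins native channels and obstructs them. But stores may need as little topping up as bacteria need biotin, and continued spiking would then make ORAI seem dispensable.

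In human HEK293 cells, such mutants flatten the add-back response while only partly inhibiting oscillations, apparently because some calcium enters undetected. Yet one of them, ORAI1-E106Q, largely stops oscillations in HSG salivary cells. Hamster cells could go either way.

The laboratory should therefore judge any block in the spiking assay itself, however flat the add-back. Use 2 mM external calcium and an ATP dose at which most normal cells oscillate. Compare normal and mutant cells with a zero-entry reference, ideally cells lacking all three ORAI genes. Finally, give the mutants the entry blocker gadolinium at 5 µM, which should stop any spikes that depend on a remaining trickle.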